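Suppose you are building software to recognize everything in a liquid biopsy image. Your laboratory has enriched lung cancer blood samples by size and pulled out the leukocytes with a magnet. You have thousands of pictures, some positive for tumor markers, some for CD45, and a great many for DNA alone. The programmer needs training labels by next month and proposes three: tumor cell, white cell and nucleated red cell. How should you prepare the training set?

Those labels would teach the software a mistake. Your DNA-only group may be mostly bare nuclei, which sort like cells but have lost the surface that antibodies recognize. Give them their own label and a positive stain. Collect new images with fluorescent concanavalin A, titrated on intact cells and isolated nuclei, and call an event a bare nucleus when it binds the lectin but lacks tumor markers, CD45/CD16, glycophorin A and membrane CD41. This panel can explain over nine tenths of the background. Evidence is limited, so check your own coverage and confirm the missing cytoplasm in brightfield.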